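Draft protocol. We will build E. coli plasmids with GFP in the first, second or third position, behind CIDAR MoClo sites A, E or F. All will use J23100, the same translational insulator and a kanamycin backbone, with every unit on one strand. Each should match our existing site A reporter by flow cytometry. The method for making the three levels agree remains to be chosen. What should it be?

Comments. One short element will meet three different flanking sequences. If a binding protein overhangs an element, each flank can effectively create a different version of it.

Here the flanks are four-base scars, and the protein responsible is probably RNA polymerase, which reaches upstream of the -35 box. J23100 drops about 12.5-fold from A to E, so your plasmids will disagree, and a translational insulator cannot buffer that. As the junction must vary, you need a spacer. Those designed to be neutral are unreliable, so select one by measurement.

1. Measure the reporter behind all three junctions, taking the existing A construct as the target.
2. In the weakest context, insert 36 random bases between scar and promoter by inverse PCR. Use two 5'-phosphorylated primers with 18 degenerate bases each, then DpnI and blunt ligation.
3. Compare the geometric means of about two 96-well plates of clones with the target.
4. Retest and sequence the matches.
5. Move the chosen spacer and promoter as one part, and check that all three finished plasmids stay near the target.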